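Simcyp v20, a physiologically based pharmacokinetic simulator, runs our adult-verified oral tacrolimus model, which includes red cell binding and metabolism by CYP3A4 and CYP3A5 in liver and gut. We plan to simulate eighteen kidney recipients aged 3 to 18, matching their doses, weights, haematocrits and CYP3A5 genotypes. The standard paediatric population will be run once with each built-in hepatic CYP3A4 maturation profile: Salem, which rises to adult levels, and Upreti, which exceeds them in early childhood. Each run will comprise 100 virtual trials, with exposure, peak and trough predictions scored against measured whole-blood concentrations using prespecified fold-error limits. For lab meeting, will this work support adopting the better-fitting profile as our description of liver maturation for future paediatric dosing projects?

The two profiles differ in how much CYP3A4 they put in a child's liver, but we measure tacrolimus in whole blood after an oral dose, and much happens in between. Some drug is never absorbed, some is metabolised in the gut wall, and most of what reaches blood enters red cells. Haematocrit and CYP3A5 could both mislead us, but matching them patient by patient should remove most of that bias.

Losses before the liver are harder to dismiss. For a hepatically cleared oral drug, exposure is roughly dose times the fraction absorbed times the fraction escaping the gut, divided by the product of unbound fraction in blood and hepatic intrinsic clearance. Raising that clearance by half therefore has the same effect on exposure as cutting intestinal delivery by a third. Peaks and troughs help only modestly, since they also depend on absorption rate and distribution. Adult verification does not establish those quantities in children.

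Our patients also bring things the standard population lacks. Kidney recipients often have altered plasma proteins and may take corticosteroids, which can induce CYP3A. If they absorb less or clear more for such reasons, Upreti could win by compensating for the omission, while the opposite bias would favour Salem.

Could the age pattern separate these explanations? The profiles differ most in early childhood and converge later, so only the youngest of our eighteen carry much information. A hundred virtual trials reduce simulation noise without adding real children, and both profiles could easily pass the same fold-error limits.

We should tell the meeting that this work can select a working tacrolimus model for similar recipients, but cannot establish how the liver matures. We are confident of that limit whichever profile wins, because it risks absorbing errors that would not transfer to another drug. Let us run the comparison with that narrower claim, and require a check against independent paediatric intravenous data for a CYP3A substrate such as midazolam before wider adoption.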